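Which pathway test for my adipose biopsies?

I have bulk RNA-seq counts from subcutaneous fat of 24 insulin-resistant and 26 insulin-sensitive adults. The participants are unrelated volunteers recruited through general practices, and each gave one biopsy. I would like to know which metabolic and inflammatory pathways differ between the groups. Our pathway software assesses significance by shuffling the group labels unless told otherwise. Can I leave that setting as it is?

Best answer: Yes, keep it. That setting is phenotype permutation, the usual choice in gene-set enrichment analysis (GSEA), and you have plenty of samples for it.

It runs into trouble when replicates are nearly identical, as flasks of one cell line can be. With dispersion around 0.01 or lower, the signal-to-noise score, (μ1 − μ2)/(σ1 + σ2), keeps growing with read count. A few abundant, changed genes then get scores that shuffled labels never reproduce, and their sets look falsely enriched.

Your biopsies come from unrelated people, for whom median dispersion is typically around 0.2. Differences between individuals outweigh counting noise beyond a few tens of reads, so a given fold change scores about the same in a modestly expressed gene as in an abundant one.

Normalize the counts by median of ratios, supply all expressed genes with the two group labels, and run GSEA with signal-to-noise ranking and 1,000 phenotype permutations. Report sets at your chosen false discovery rate. Shuffling labels also preserves correlation between genes, which you would give up by switching to a preranked run.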